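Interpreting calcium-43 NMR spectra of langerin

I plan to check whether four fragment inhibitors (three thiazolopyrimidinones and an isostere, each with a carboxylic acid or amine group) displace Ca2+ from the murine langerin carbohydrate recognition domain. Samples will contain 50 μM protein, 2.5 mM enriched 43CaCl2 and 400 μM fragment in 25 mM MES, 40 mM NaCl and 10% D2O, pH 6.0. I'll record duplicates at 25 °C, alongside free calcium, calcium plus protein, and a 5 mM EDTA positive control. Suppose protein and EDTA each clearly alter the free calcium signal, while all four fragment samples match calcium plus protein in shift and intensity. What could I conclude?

Calcium-43 is a quadrupolar nucleus, so it relaxes much faster in a protein site than in water. When bound and free ions exchange rapidly, a small bound fraction can broaden and shift the whole signal. Displacing that calcium would move the signal back towards that of free calcium.

With one site per domain, at most 2% of your calcium is bound, which might seem too little to follow. However, your protein control clearly changes the signal, so you have a measurable effect for a fragment to reverse. EDTA confirms that the signal responds to chelation, although the free calcium sample is your reference for complete displacement. The fragments' own groups are unlikely to hide a release, since a lone carboxylate or amine binds calcium weakly, and any such effect would have to cancel it in both shift and intensity.

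You could conclude that none of the four fragments detectably displaces Ca2+ from langerin at 400 μM, with 2.5 mM calcium at pH 6.0. There is also no sign that they sequester calcium from solution. The agreement between duplicates, relative to the change caused by protein, indicates how small a displacement you could have seen.

Keep those concentrations in the claim, because millimolar calcium could outcompete a weak ligand. Any inhibition the fragments produce under the same conditions would point to a mechanism that leaves calcium in place, such as allostery or obstruction of sugar binding.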